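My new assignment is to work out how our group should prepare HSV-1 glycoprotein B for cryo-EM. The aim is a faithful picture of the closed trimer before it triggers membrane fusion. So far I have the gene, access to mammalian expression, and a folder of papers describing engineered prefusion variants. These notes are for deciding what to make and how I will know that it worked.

My instinct is to borrow a stabilizing proline, but blocking the final state doesn't guarantee the first one. The central helices are straight in closed gB, splay and kink near 511 on priming, and are straight again after fusion. H516P or N511P probably penalizes both ends, which would leave me with primed protein. Leaving those out is my most important decision.

First, I'll put wild-type residues 31–904 after a signal peptide and an N-terminal affinity tag, express them in human suspension cells, and extract with DDM/CHS at pH 8. I can expect something like 80% closed trimers, which is plenty.

Second, I won't trim the ends. The membrane-proximal region holds the fusion loops, and the tethering helix at about 90–105 links neighboring protomers. Losing that tether's grip sends gB to postfusion.

Third, if I need a single population, I'll cross-link residues that touch when closed and part on priming. S392C/A527C does this by fastening domain II to the central helix. Q532C is no substitute, since domain II slides toward it during opening. Even the right disulfide distorts the 392 loop, so native detail should come from wild type.

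Fourth, I'll subclassify everything that looks prefusion in 3D and tally the states. Closed particles have tight, straight helices and a sealed apex. Primed ones look cracked from above, with bent helix tips and poorer tether density.

Fifth, I'll compare any mutant structurally with wild type, ideally a virion-derived map. A "prefusion-specific" antibody may bind both states, and even a reasonable-looking packing change such as H534F can abolish closure.

The evidence is narrow and comes from detergent-solubilized protein, so my own counts matter, although they may miss aggregated postfusion trimers. I also shouldn't claim that priming is an obligatory fusion step, or that either state makes the better immunogen.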